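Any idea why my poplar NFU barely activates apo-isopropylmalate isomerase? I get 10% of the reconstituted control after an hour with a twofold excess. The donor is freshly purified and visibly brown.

My first bet is that you are supplying much less usable cluster than you think. NFU binds one cluster per dimer, so a twofold excess of monomer is only one equivalent at full loading. Freshly purified protein can look brown at 10 to 20% occupancy, which would explain your result. It may also hold the wrong form, since some plant NFUs can carry [2Fe–2S] and the isomerase needs [4Fe–4S].

Take an anaerobic spectrum and measure iron and sulfide. You want about four of each per dimer and a broad band near 400 nm, whereas distinct features around 330, 420 and 460 nm suggest [2Fe–2S]. If either check is off, reconstitute anaerobically with 5 mM DTT and six to eight equivalents each of iron and sulfide per dimer for about two hours. Remove the excess by gel filtration, then titrate one, two and five clusters per acceptor, sampling from 5 to 120 minutes. An early plateau that rises with donor points to limited cluster supply, while a slow, steady climb points to inefficient transfer.

The next suspect is oxidized cysteines on the apo-isomerase. Your control can hide this because chemical reconstitution usually includes a long incubation with reductant. Pretreat the acceptor with 5 mM DTT for 30 to 60 minutes, keep 1 to 2 mM in the transfer, and stay anaerobic through the assay.

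If loaded donor and reduced acceptor still react slowly, they may simply be a poor pair, particularly if you are using yeast Leu1 with a plastid NFU. Check that your construct lacks the targeting peptide, then try apo-aconitase or, better, a client from the same compartment. A loaded A-type carrier makes a useful positive control for the isomerase.

Include a reaction with equivalent free iron and sulfide in place of NFU. Activation clearly faster than that is your evidence for real transfer rather than cluster breakdown and reassembly.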